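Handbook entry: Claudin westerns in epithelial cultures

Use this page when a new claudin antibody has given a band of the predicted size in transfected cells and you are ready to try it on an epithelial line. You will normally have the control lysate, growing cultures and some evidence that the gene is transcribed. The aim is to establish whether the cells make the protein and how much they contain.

1. Keep the membrane whole and image roughly 15 to 250 kDa. Some native claudins remain assembled in SDS and run well above the transfected control, so trimming can remove your only real signal.
2. Compare control cells with a knockout or two independent knockdowns at matched differentiation. Measure the bands that decline, whatever their mass, because loss on depletion establishes identity.
3. Repeat this check for each new cell type or preparation method. Many claudins run as monomers, and the conditions that preserve larger forms are poorly understood.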